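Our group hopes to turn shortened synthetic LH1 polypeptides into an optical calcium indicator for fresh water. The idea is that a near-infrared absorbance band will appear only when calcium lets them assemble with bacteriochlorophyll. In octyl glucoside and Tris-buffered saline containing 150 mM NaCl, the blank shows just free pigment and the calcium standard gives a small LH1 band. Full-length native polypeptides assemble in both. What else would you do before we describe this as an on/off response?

I would challenge that blank at low salt, especially since fresh water contains few ions. Your saline exceeds 0.15 M in ionic strength, and weakly associating LH1 polypeptides can stop assembling without calcium by about 0.06 M. Near 0.02 M, your indicator might turn on unaided. Native polypeptides are too tolerant to reveal this, and ordinary phosphate buffer, at about 0.12 M, could conceal it while also precipitating calcium.

1. Make a litre of buffer from 4.35 g Tris base and 2.21 g Tris hydrochloride alone.
2. Check the complete mixture using I = ½Σcz², summing molarity times squared charge over all ions, including peptide counterions and chelators.
3. Supply the paired peptides with pigment, and optimize B820 while reducing octyl glucoside from 0.9% toward 0.64%.
4. At 4 °C, compare complex-to-free-pigment ratios for a blank, 5 mM CaCl₂ and an ionic strength control of 15 mM NaCl.
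5. Repeat with progressively more salt, since these limits are provisional and untested for your peptides.

If the blank assembles, describe the response as a fold increase at a specified ionic strength. If not, limit your claim to the conditions tested.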